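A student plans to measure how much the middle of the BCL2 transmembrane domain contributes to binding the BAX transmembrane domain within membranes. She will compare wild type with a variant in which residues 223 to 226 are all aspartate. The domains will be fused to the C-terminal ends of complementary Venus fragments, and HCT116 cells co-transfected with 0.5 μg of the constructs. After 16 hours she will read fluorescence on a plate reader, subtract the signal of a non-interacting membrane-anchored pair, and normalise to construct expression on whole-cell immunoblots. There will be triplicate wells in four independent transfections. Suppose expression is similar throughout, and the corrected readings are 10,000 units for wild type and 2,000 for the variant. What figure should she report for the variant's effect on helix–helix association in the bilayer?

The arithmetic gives me an 80% drop, but that reflects association in the bilayer only if both versions get into the bilayer in similar amounts. So I want to compare the cost of inserting this variant with the size of the effect.

The BCL2 anchor is a single, moderately hydrophobic helix of about 20 residues, and positions 223 to 226 lie in its core. Replacing a hydrophobic residue there with aspartate costs roughly 1 to 2 kcal/mol on biological insertion scales, so four cost roughly 5 to 7. I would expect such an anchor to favour insertion by only a couple of kcal/mol at most. A fivefold change, if treated as an equilibrium effect, is only about 1 kcal/mol. The insertion penalty is therefore ample to explain the whole drop, and tail-anchor targeting factors will also recognise the interrupted hydrophobic stretch poorly. Most of the variant probably stays cytosolic or sits on membrane surfaces.

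Would her controls show that? A whole-cell blot counts inserted and uninserted protein alike, and the non-interacting pair measures background for proteins that are anchored. Even the remaining 2,000 units needn't represent helix binding. Venus complementation is essentially irreversible, so over 16 hours a soluble fragment can accumulate signal through chance encounters with its anchored partner.

I would report no figure for the effect on helix–helix association. She can report 80% less complementation, most likely because the variant fails to insert. She should check this by imaging and by fractionation with carbonate extraction, blotting for the construct itself. To answer her original question, she needs substitutions that preserve hydrophobicity, such as individual changes to alanine, leucine or isoleucine, then confirmation of comparable insertion and organelle targeting, with signal compared at matched membrane-integrated amounts.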